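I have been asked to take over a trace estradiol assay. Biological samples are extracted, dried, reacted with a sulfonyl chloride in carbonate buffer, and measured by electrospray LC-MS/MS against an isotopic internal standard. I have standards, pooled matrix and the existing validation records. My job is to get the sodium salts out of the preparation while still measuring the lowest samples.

My first thought is DMAP, but it would cost me product. Relative to carbonate, I should expect to lose about a third with dansyl chloride and over half with pyridine-3-sulfonyl chloride. At unchanged noise, halving the product doubles my quantification limit. The internal standard would keep concentrations correct while the smallest peaks disappeared. DMAP does promote the reaction with the activated aryl fluoride MPDNP-F, so I have to choose by reagent.

For sulfonylation I want quinuclidine, which should perform as well as the buffer. It is the stronger base and may deprotonate the phenol better, although that explanation is unproven.

First, I will dissolve the free base in acetonitrile and add it to the dry extract with the sulfonyl chloride. It must cover all the HCl released, plus one more equivalent if my reagent comes as a hydrochloride.

Next, I will heat for 15 minutes at 60 °C. That suits dansylation but needs confirming for the pyridine reagent. Using replicate spiked extracts, I will vary base concentration and time and settle where the signal stops rising.

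A flat response could still mean poor conversion, so I will also react the same quantity of estradiol in carbonate and put both sets through identical desalting. My relative yield is 100 times the product area with quinuclidine divided by that with buffer, and I want about 100%. These must be absolute areas, since a co-derivatized standard cancels the loss.

To tell suppression from low conversion, I will inject a reaction blank while infusing ready-made derivative after the column, watching for a dip at its retention time. Finally, I will divert the early base to waste and determine the quantification limit in matrix.

The evidence is narrow, so any other analyte or base gets its own benchmark. If complete conversion matters, I will also measure leftover estradiol.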